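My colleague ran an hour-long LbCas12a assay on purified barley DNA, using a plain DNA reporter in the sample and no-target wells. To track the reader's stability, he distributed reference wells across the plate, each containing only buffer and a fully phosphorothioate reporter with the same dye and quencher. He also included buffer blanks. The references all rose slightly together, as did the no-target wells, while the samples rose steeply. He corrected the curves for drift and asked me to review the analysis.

A rising phosphorothioate reference deserves a moment's thought. When it shares a well with activated LbCas12a, such a reporter can be cut, as can a fully 2′-O-methyl one. Treating that rise as background then removes real activity. A control that must survive in such a well calls for locked nucleic acid at every position, since partial substitution only slows or steers cutting. Findings on protection vary among labs, so anyone relying on it should check by fluorescence and on a denaturing gel.

Here, however, the references contained only buffer and reporter. There was no Cas12a in them to do any cutting. Their shared movement, echoed by the no-target wells, is reasonably read as drift in the instrument or plate conditions. His reporter is suitable, and I went through the ordinary correction:

1. Subtract the buffer blank from every well at each time point.
2. Plot the reference wells individually and confirm that they move together. A single plate-wide correction is appropriate when position makes little difference.
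3. Average the references to obtain R(t), and calculate the drift factor as d(t) = R(t)/R(0), where R(0) is their mean at the first reading.
4. Divide each blank-subtracted sample and no-target reading by d(t). The no-target curves should now be approximately level.
5. Subtract the mean corrected no-target curve from each corrected sample curve, so that the DNA reporter is compared with its own baseline.
6. Compare replicates and apply the assay's established threshold for a positive result.

These are the steps he followed, and I approved the analysis. He has no reason to order a different reference chemistry or repeat the plate, and he can report the barley results as they stand.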